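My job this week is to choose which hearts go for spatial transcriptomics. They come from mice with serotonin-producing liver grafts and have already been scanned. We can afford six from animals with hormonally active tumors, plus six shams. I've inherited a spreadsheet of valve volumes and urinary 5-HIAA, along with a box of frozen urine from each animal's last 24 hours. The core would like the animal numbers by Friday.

Sorting by 5-HIAA could make me discard the very hearts we want. In mice, that metabolite can stay at roughly sham levels while the right valves remodel, so my ranking might be mostly noise.

I'll have the stored urine assayed for unconjugated serotonin and creatinine, take the natural log of their ratio, and choose among grafted mice that lie clearly above our shams. That costs no heart tissue.

The evidence is thin and labs disagree, so before sending the list I'll plot both markers against right valve volume to see whether it holds here.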